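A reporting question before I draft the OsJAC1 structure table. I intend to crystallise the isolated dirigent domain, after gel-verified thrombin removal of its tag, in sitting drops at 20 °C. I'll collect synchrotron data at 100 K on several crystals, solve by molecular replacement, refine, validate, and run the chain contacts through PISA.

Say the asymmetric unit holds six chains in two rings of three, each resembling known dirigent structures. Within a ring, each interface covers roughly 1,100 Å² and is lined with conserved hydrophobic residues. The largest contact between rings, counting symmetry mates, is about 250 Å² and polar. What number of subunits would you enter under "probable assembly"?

If the entry proved wrong despite a clean gel and good validation statistics, the likely cause would be the inference from lattice to solution. Crystal packing can impose or distort an arrangement, and several crystals of one form would all share that artefact.

For packing to have created these rings, however, it would have to produce the same closed arrangement twice independently, through interfaces of roughly 1,100 Å² that happen to be conserved and hydrophobic, while also matching the trimers known for dirigent proteins. Area alone would not settle the matter, but that combination is very unlikely to be accidental. Packing may shift loops or tilt subunits slightly without changing the count.

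The opposite error would be overlooking a real hexamer. That would require substantial contact between rings, yet the largest, including symmetry mates, is about 250 Å² and polar, which is typical of lattice contacts. Six chains in the asymmetric unit do not themselves imply a six-subunit particle.

The entry should be three, a homotrimer, with two trimers recorded per asymmetric unit. This assignment applies to the isolated dirigent domain and does not establish the assembly of full-length OsJAC1.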